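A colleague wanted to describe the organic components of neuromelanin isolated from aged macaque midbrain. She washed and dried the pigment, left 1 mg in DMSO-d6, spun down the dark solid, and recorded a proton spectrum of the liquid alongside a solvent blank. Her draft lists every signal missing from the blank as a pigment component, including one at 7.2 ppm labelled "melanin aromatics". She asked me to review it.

Extracting once and comparing with a blank is customary, but a blank cannot reveal compounds carried by the pellet. Only about 5% of neuromelanin dissolves, so loosely associated traces look prominent and inflate its apparent aromatic and protein content. I recommended withholding assignments until she had done the following, especially steps 3 and 4.

1. Stir about 1 mg very slowly in 0.7 mL of DMSO-d6 for 48 hours. Sonication is unnecessary and its effects are untested.
2. Centrifuge and save the pellet. Measure the clear supernatant with WATERGATE water suppression and 1.5 Hz line broadening. Start near 8,000 scans at 400 MHz, judging signal-to-noise at 5.1 ppm.
3. Extract that same pellet two or three more times with fresh solvent, acquiring identically. Expect dolichol at 1.6, 2.0 and 5.1 ppm to persist, while 7.2 ppm and the probable protein peaks at 3.7, 4.6 and 5.5 ppm wash out.
4. Run water-suppressed diffusion NMR (DOSY), starting with a 200 ms diffusion time, 2 ms gradients and 32 gradient strengths. Suspect anything faster than the 5.1 ppm signal, and watch 6.5, 8.2 and 8.5 ppm for contaminants.
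5. Confirm by COSY and HSQC that 5.1 ppm correlates with protons at 2.0 ppm and carbon near 125 ppm. Peaks at 0.85 and 1.2 ppm without dolichol correlations indicate other, saturated chains.
6. Assuming spheres, convert the diffusion coefficient D into radius, r = kT/(6πηD), and molar mass, M = (4/3)πr³ρN. Here k and N are the Boltzmann and Avogadro constants, T is absolute temperature, η is 2.2 mPa·s at 25 °C, and ρ is 1 g/cm³. Expect roughly 1.4–52 kDa.

The spectra mainly describe lipids and cannot quantify proton-poor melanin. Persistence only suggests covalent attachment, and free dolichol diffuses like the smallest components. The solubility estimate rests on one brain region, and her pigment may differ. Spare solid could be checked by high-resolution magic-angle spinning NMR.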